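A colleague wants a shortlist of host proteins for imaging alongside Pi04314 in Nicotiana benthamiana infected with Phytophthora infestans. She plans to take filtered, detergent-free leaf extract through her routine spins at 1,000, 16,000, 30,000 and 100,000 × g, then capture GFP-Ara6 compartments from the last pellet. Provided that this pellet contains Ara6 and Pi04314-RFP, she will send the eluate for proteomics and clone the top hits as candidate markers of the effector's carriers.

Pi04314 co-purifies with Ara6 mostly from the 30,000 × g pellet, with only a weak contribution from the one that follows. The effector plausibly rides in bigger compartments, such as late endosomes. Her preparation will still return many host proteins, but she would be choosing markers from the fraction with less captured cargo. Her quality check would pass regardless, since Ara6 and effector are evident in both crude pellets.

She should clear for 10 min at 1,000 × g and 40 min at 16,000 × g, then save the pellet from 1 h at 30,000 × g. After resuspension, it needs 1 h with 20 μL of control beads, followed by a night at 4 °C with 20 μL of anti-GFP beads. Before proteomics, she should confirm that the eluate retains Pi04314 and lacks endoplasmic reticulum, Golgi and chloroplast markers, and that an extracellular RFP fusion processed alongside is not captured.

A separate pull-down from the faster pellet would broaden the inventory, but she should draw her cloning shortlist first from the 30,000 × g eluate.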